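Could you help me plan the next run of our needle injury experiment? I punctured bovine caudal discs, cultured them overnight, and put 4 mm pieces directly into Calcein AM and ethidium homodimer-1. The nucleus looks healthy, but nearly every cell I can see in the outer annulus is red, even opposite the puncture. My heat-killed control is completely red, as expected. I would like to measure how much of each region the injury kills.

Staining small pieces directly assumes both dyes reach their targets, and in outer annulus that assumption fails. Calcein misses living cells, probably through poor penetration, while ethidium labels the dead. Uninjured tissue can read under 5% despite being about 90% alive. Your killed control looks identical whether calcein gets in or not.

Repeat with freshly dissected controls for every region, plus killed tissue and unpunctured cultured discs. Before staining, give all 3–5 mm pieces 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. Don't rely on longer staining instead.

Next, use 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 in 1 mL of serum-free DMEM for an hour at 37°C in darkness. Wash twice and image promptly, with confocal settings fixed on live and killed controls. Calculate 100 × green/(green + red) across at least three fields per piece, avoiding scalpel damage.

Attribute death to the needle only after every fresh region reads above roughly 85% and killed tissue reads near zero.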